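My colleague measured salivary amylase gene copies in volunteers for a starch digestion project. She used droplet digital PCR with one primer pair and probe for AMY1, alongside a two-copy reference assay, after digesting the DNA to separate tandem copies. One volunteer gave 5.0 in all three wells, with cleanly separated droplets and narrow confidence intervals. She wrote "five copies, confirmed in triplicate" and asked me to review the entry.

The word "confirmed" goes too far. Droplets count only templates that give a signal, so a copy with a disabling primer-site variant is scored as absent in every well. Six copies could therefore yield a precise 5.0.

She should write "five detected by this assay; six not excluded" and leave the number unchanged. She should then measure about two more AMY1 sites with non-overlapping primers and probes and different references. Agreement supports five. If both give six, she should clone and sequence across the original binding sites, without averaging the counts.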